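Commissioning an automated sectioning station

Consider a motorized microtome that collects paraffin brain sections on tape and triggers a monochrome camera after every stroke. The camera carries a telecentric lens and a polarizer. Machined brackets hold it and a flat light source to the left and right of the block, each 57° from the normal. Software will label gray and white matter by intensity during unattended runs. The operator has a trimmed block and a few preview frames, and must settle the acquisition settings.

Tune the position of the light before allowing any unattended run. With gray and white matter both exposed, hold the camera still and keep the polarizer passing s-polarized light. Shim the light bracket upward by a few degrees, direct it down at the specimen, and capture the same face at several settings.

The symmetrical brackets are only a starting point. They place the system at Brewster's angle, arctan(n) for wax of refractive index n, where the surface reflection hides underlying tissue but blade marks overwhelm the anatomy. Heavy striping over faint structure calls for more offset. Tissue appearing beneath the wax calls for less. Clamp the bracket where contrast is strongest and show-through is negligible, and leave the remaining stripes to column normalization or Fourier masking.

Only then should the software's intensity rules be set, using anatomically identified regions. Moving the light can reverse which tissue is brighter, so earlier rules may exchange the labels.

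Support for this adjustment is qualitative and its mechanism is unconfirmed. Validate a short run against stained sections, and reslice it to look for smearing in depth.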